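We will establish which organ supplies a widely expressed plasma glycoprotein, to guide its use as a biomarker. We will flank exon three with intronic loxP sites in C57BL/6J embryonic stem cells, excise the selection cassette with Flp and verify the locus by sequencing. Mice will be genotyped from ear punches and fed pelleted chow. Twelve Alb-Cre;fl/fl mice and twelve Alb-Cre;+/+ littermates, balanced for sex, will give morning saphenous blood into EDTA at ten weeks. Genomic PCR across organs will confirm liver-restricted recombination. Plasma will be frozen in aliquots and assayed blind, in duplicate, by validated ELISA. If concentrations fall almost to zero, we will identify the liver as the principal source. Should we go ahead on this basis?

A near-total loss from plasma would identify the source only if production elsewhere remained intact, so it helps to consider how else the protein could disappear. Recombination outside the liver, including germline deletion, is one route, but your genomic PCR across organs should reveal it. Incomplete hepatocyte deletion is unlikely to matter by ten weeks and would leave more protein in plasma, so it could not create your predicted result.

Deleting exon three might yield a shortened protein that the ELISA misses. That would matter for a functional study, but if only the liver makes the altered form, loss of signal still traces the normal protein to the liver. Losses during collection or freezing should affect both groups alike, and EDTA plasma avoids much of the platelet release that accompanies clotting.

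The unresolved risk arises before Cre acts. Your experimental mice carry two floxed alleles in every tissue, whereas the controls carry none. If a loxP site or the residual FRT site disrupts splicing or an intronic regulatory element, output could fall throughout the body. Removing the cassette eliminates the commonest cause of this, but sequencing confirms only that the locus was built correctly. Plasma concentrations could therefore be very low, and recombination perfectly restricted to liver, even though another organ normally supplies most of this widely expressed protein. The Alb-Cre;+/+ group controls for Cre but cannot expose this problem.

I would go ahead with one addition: assay plasma from Cre-negative fl/fl littermates, which your crosses will probably produce anyway. A severe defect in the floxed allele is fairly unlikely, but it would mimic the very result you are seeking. If these mice have normal concentrations and Alb-Cre;fl/fl mice have almost none, I would be confident that the liver is the principal source in healthy mice. If they are already very low, the source remains unresolved.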